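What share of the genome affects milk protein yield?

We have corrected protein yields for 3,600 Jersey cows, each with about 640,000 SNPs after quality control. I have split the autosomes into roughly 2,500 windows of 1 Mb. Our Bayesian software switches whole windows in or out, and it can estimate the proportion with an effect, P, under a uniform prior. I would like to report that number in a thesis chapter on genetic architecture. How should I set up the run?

A single run on all your SNPs could tell you that nearly every window affects protein yield, even if few do. With a common SNP-effect variance and so few cows per marker, empty windows probably get included because they hold enough SNPs to fit noise. Several chains can agree on that inflated answer. Window-specific variances are no cure, because either exclusion or a tiny variance can then silence a window, leaving P near its starting value.

**Estimate P on a thinned panel with a common variance, then fix it for the dense run.** Removing markers does not change where the causal loci lie.

1. Keep your W = 2,500 windows and select about 50,000 evenly spaced SNPs.
2. Within an included window of m SNPs, give each an inclusion probability of min(1, k/m), with k = 10.
3. Set the common variance's prior mean to Va/(H × P₀ × W × k). Here Va is additive genetic variance, H is mean heterozygosity and P₀ is the starting proportion.
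4. Start chains at 0.04 and 0.4. In each iteration, draw P from Beta(1 + w, 1 + W − w), where w counts the included windows.
5. Distrust estimates that track their starts or approach one, since even this panel can inflate P when records are few. Also simulate traits with known P on your genotypes. If you cannot recover it, thin further or report a range of assumed values.
6. Fix P at the pilot's posterior mean and fit all SNPs in the same windows, with k = 2 and a recalculated variance prior. You may now use window-specific variances.
7. Repeat at the pilot's credible limits. If you narrow the windows, keep P × W roughly constant.

Support comes from limited simulations that tested the stages separately. Recovery is untested for real traits, rare variants and major genes, and your sampler may behave differently, so take step 5 seriously.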